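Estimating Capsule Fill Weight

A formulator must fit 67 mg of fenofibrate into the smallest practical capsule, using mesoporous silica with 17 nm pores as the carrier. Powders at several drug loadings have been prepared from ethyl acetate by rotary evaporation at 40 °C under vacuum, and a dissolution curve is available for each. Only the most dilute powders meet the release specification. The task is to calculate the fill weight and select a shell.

Most people would divide the dose by the highest passing loading. That risks an oversized capsule, because cool evaporation can leave crystals and slow release, probably by saturating the solution before the drug enters the pores. First remake the 30% powder, boiling off the ethyl acetate at 77 °C in a vented system at atmospheric pressure. A hot bath under vacuum leaves the liquid too cool. When no liquid remains visible, dry below 10 mbar for 30 minutes. If release and storage checks then pass, the fill is 67/0.30, or about 223 mg.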